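Dear student,

To learn how much drug reaches a rat's retina, you must peel it cleanly from the pigment behind it. A short formalin soak helps, and although you might expect it to rinse the drug away, pigmented eyes can retain most of it. The reason is unsettled.

Sequencers have their own puzzle. Alkali unzips DNA, yet some alkaline extracts, once purified, work in reactions requiring both strands together. That too is unexplained. In each case, a sensible objection would exclude a workable method.

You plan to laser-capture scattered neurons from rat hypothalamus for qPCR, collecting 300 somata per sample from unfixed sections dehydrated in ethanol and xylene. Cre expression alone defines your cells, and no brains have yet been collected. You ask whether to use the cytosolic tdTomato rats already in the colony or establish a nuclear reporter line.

The second option buys protection against a loss you have yet to measure, and an abundant signal often leaves a usable remainder. Your tdTomato stands where the drug and DNA did, and rejecting it untried could cost months. The difference is that its survival is known to demand particular handling, since soluble reporters apparently leak out as thawed sections air-dry.

Try your own rats first. In mouse brain, tdTomato can mark single somata, though results vary between labs and rats need checking. Embed the tissue fresh, without snap-freezing beforehand. Barely warm each section onto a precooled slide, keep it frozen, then hurry it through 70%, 95% and 100% ethanol and xylene. Should you ever need dendrites, pilot a multipass fusion such as eNpHR3.0-YFP, which displays them in mouse dentate gyrus even after air-drying. For now, if you see distinct somata, keep the line you have.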